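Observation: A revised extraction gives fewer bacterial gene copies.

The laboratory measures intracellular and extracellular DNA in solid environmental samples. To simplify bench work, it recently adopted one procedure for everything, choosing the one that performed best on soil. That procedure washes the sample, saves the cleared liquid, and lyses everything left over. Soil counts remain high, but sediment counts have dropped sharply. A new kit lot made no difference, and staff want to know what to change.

Check first whether sediment is entering the bead tube. Including washed solids captures attached bacteria and often pays off for soil, compost or sludge. With sediment, as little as 200 mg can cause losses that far outweigh that gain. This is not universal, and reports conflict, so let a replicated test decide for each material.

1. Add about 10^7 cells each of distinguishable gram-positive and gram-negative strains, then wait 15 minutes. Free DNA alone cannot reveal lysis losses.
2. Wash three times in 0.12 M sodium phosphate (pH 8), settling solids each time at 500×g for 10 minutes. Collect cells from the pooled washes at 10,000×g for 30 minutes. Run all spins at 4 °C.
3. With buffers unchanged, bead-beat cells only, solids only, and the two recombined.
4. Count each strain's unique single-copy marker by digital PCR, including a dilution to detect inhibition.

When recombining gives fewer copies than cells alone, discard the solids or give them their own tube. Verify the choice against native 16S yields and community profiles, as added cells probably wash off more readily.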